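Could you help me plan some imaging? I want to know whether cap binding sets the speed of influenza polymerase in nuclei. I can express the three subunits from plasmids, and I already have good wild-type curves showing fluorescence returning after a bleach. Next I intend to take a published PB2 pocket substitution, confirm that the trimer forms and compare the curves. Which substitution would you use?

Start with F404A, which preserves RNA polymerase II (Pol II) association and wild-type mobility. Labs disagree about its defect, so first confirm that yours lacks both cap binding and cap-dependent transcription. Otherwise, normal movement is uninterpretable.

Next, pull down tagged PB1 and compare endogenous serine-5-phosphorylated Pol II per complex against wild type. Trimer formation is insufficient evidence: F363A assembles well, yet largely loses Pol II and moves about fourfold faster.

If your mutant passes both checks and recovers normally, cap binding probably does little to set overall speed.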